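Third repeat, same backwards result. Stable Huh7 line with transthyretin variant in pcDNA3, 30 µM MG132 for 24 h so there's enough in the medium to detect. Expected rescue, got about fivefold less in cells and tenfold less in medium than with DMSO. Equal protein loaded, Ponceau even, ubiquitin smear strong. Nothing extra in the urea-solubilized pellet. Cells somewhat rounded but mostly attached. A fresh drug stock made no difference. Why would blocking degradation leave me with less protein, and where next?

My best bet is that the cells have largely stopped making it. Long, high-dose MG132 can lower transgene mRNA, even from pcDNA3's constitutive CMV promoter, through reduced transcription or faster decay. The direction varies between cell lines, so measure it in yours. A day in 30 µM also causes severe stress, with eIF2α phosphorylation and reduced translation. Either way, existing transthyretin keeps leaving the cells without being replaced, which can outweigh any rescue, while long-lived proteins keep your Ponceau even.

ER stress also impairs secretion, which could explain the larger drop in the medium. Cell death may contribute too, since attached cells can already be apoptotic. Your pellet result argues against aggregation, and the smear shows that the drug works, but these blots neither establish nor exclude proteasomal degradation.

I'd run 0, 2, 4 and 8 hours at 5 µM MG132, with matched DMSO and your current condition alongside. Run qPCR on each with transgene-specific primers, because Huh7 cells make their own transthyretin. Use DNase and controls without reverse transcriptase, since the integrated construct also amplifies, and check that your reference genes stay stable. Add puromycin at about 5 µg/mL for the last 10 minutes in parallel wells and blot for its incorporation, plus cleaved PARP. Less mRNA indicates transcript loss, low puromycin incorporation indicates translational shutdown, and cleaved PARP means the treatment is too toxic. Then use the mildest exposure that builds up polyubiquitin while preserving mRNA, translation and viability. Bortezomib at about 100 nM is a more selective cross-check, though it can cause the same stress.

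Solve the detection problem by concentrating the medium. Wash the cells, collect for 4 to 6 hours in a minimal volume of serum-free medium, then TCA precipitate or use a 10 kDa spin concentrator. Normalize to total cell protein per well, and include parental cells if your antibody also sees endogenous transthyretin.

If short treatments still lower the mRNA or give no rescue, a 35S pulse-chase with immunoprecipitation from cells and medium will separate synthesis, secretion and degradation. Include a 100 nM bafilomycin A1 arm to test lysosomal disposal. Many transthyretin variants are secreted efficiently, so yours may have little proteasomal turnover to block, and even for a true ERAD substrate, rescue may raise the cellular pool without increasing secretion.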